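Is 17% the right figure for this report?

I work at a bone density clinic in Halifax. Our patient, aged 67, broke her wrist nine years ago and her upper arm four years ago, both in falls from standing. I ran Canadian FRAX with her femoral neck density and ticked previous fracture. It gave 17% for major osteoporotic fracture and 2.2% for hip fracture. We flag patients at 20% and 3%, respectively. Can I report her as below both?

Most people would copy those figures straight into the report, since the fracture box is already ticked. But that box treats one break and several alike, and Canadian FRAX runs low after multiple old fractures, even with bone density included.

For someone aged 40 or older whose fractures all predate the scan by over two years, count the clinically diagnosed low-trauma ones, ignoring skull, neck, hands, ankles and feet. Then use the first rule that fits.

- With at least two, multiply major fracture risk by 1.3 and hip risk by 1.7.
- With one clinical vertebral fracture, multiply major fracture risk alone by 1.3.
- Otherwise change nothing, even after a lone hip fracture.

Wrist plus upper arm counts as two, with no need for spine or hip involvement. She therefore has 17 × 1.3 = **22.1%** and 2.2 × 1.7 = **3.7%**, so flag her on both.

Record the original values as well. The factors have only been validated internally, the hip factor is imprecise, and the excess after exactly two fractures may be smaller.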